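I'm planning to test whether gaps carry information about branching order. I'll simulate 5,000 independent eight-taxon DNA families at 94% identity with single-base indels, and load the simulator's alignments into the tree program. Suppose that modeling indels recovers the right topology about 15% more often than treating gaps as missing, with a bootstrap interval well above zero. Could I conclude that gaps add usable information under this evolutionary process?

Most people would first ask about chance, but an interval well above zero from 5,000 independent families answers that.

The subtler issue is that a model leaning on fine details of its input is vulnerable to whichever step reconstructed them. ClustalW, for example, combines unrelated bases in one column, forcing an indel model to infer false events. Even at 94% identity, this can cancel or slightly reverse the topological gain, while sparing a gain on a score that includes branch lengths.

That damage requires an estimated alignment. Your columns come from the simulator, which records the ancestry of every base, and your claim concerns the information that the process itself leaves behind. No aligner enters either the test or the claim. So yes, draw that conclusion, and report the gain with its interval and your simulation settings.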